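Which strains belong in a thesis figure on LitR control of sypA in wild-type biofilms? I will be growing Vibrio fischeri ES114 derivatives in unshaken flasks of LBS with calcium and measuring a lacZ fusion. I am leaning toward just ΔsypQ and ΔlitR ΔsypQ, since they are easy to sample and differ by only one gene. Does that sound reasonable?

Show four strains, adding wild type and ΔlitR. Your two do differ by one gene, but that gene's apparent effect changes with the background. Expect something like a doubling in your pair and almost no increase in the pair that makes matrix.

Don't choose between those answers from pipetted samples, since they omit cells stuck in the biofilm. Take your customary aliquot, then recover everything else in each flask, including the pellicle and wall ring. Lyse it, look under a microscope to make sure the clumps are gone, and measure reporter activity relative to protein. Treat a promoterless strain the same way. This harvest hasn't been validated for the system, but it is where I would start.

Now compare ΔlitR / wild type with double mutant / ΔsypQ. You need complete lysis and signals well above the promoterless strain to interpret them. A gap that persists supports a biological difference, without telling you its mechanism.

If the whole-flask ratios match, use your easy pair for the remaining experiments. If they don't, build the thesis claim on whole-flask ΔlitR versus wild type.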